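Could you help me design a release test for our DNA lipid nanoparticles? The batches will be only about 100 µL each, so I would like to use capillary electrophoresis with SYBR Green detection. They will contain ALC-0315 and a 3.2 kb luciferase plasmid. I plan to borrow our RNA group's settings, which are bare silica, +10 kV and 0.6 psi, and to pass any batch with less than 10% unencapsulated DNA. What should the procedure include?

Change the separation first, or you could pass bad batches. Your borrowed settings resolve free mRNA from DNA-loaded particles, but free plasmid runs inside the main particle peak. With a dynamic neutral coating to suppress electroosmotic flow, −10 kV and 0.6 psi bring free DNA out ahead. Neither observation goes beyond unquantified traces with a single plasmid, so a release test needs its own validation.

Use 25 mM Tris, pH 8.0, with 1:10,000 SYBR Green, and stain with 10% v/v of 1:100 dye. Check that added plasmid and propanol disruption both enlarge the early peak where plasmid alone runs. That peak may still include DNA–lipid complexes.

Next, run plasmid, intact particles and two known spikes bracketing your limit in both modes. Require a separate peak that grows by the expected amounts.

In a passing mode, try 100 × free/total, measuring intact and fully disrupted aliquots against their own matrix-matched standards. Avoid area percentages, because encapsulation changes fluorescence. If neither mode passes, release batches by an independent assay while you adjust the voltage-to-pressure ratio.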